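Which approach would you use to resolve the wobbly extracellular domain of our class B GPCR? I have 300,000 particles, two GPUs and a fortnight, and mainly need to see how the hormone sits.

I'd use focused 3D classification without alignment, followed by local refinement of the best classes. The extracellular domain is only about 15 kDa, too small to align alone, so your best chance is to find particles in which it sits in the same place.

Spend the first two or three days getting a good non-uniform consensus, then refine locally on the receptor and hormone, excluding the micelle and any G protein. If that worsens the alignment, put the G protein back in the mask.

Give the rest of that week to classification. Mask the domain, the hormone and the tops of the helices, generously enough to cover the whole swing, with a soft edge of about 10 Å. In RELION, try four to six classes and T values of about 20 and 50, with particles binned to around 2 Å/pixel for speed. Raise T if everything lands in one class, and lower it if the classes look spiky. In cryoSPARC, try about ten classes filtered to 6 Å.

In week two, refine each promising class unbinned, ideally with 40,000 particles or more. Keep the transmembrane bundle in the mask and restrict searches to a few degrees and ångströms. Blush regularization in RELION 5 is worth trying at this size. Sharpen gently, because the B-factor that suits the core will fragment the domain.

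If the classes won't separate, run 3D variability at 6 to 8 Å and refine subsets along the main component. I'd give 3D Flex two or three days only if that shows smooth bending with the domain visible throughout. Multi-body refinement is a poor fit for something this small.

You may end up at 4 to 6 Å locally, which is enough to dock a crystal structure or AlphaFold model and follow the hormone helix. Its N-terminal end is usually well resolved in the transmembrane pocket, so you can carry the register outward if the helix is continuous. Test any side-chain contacts you infer that way by mutagenesis.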